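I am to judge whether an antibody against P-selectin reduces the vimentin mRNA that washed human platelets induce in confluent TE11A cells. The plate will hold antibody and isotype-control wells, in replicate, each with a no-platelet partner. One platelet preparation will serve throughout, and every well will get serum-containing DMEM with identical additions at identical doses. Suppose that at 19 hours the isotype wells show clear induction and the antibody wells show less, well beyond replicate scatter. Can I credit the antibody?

The size of the vimentin mRNA response to platelets in confluent TE11A cells depends on calcium chelation. In serum-containing DMEM, 2 mM EGTA added just before the platelets strengthens it, while more than 3 mM almost abolishes it. Ordinary medium gives induction too, but understates what these cells can do.

So when could a drop fool me? If my isotype wells had 2 mM EGTA and my antibody wells had none, the medium alone could make the antibody look inhibitory. The same would be true if only the antibody wells received an excess. In a different cell line, I would also want to compare calcium-equimolar EGTA with none before reading much into a feeble response.

Here, though, the additions are the same across the plate. Our recipe puts 2 mM EGTA in all wells, including the no-platelet partners, so chelation cannot account for a difference between arms. The isotype wells also supply a clear response to inhibit. I will calculate induction against each arm's own baseline, compare the arms as usual, and attribute the drop to the antibody.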